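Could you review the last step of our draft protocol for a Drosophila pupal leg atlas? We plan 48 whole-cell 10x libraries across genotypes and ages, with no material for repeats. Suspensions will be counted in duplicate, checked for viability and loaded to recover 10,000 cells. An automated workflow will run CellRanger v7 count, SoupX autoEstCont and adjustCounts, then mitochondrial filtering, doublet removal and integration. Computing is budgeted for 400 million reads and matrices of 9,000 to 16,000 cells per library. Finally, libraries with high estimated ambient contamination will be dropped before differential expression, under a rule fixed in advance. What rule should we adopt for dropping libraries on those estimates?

A fixed cutoff would protect you from choosing exclusions after seeing the results, but it only works if the estimate rises as libraries get worse. That depends on what SoupX receives. It learns the ambient profile from nearly empty droplets, then estimates contamination from cluster-specific genes appearing in cells that should not express them. It relies on CellRanger to say which barcodes are cells.

Dissociating pupal legs can release a good deal of RNA, and small cells with little RNA may then be hard to distinguish from background. CellRanger can call empty droplets as cells or miss real ones. Clusters and markers then become less distinct, and autoEstCont may fail or return a misleading value, possibly a low one, since its default prior favors about 5% contamination. One of your worst libraries could therefore pass while a usable one with a well-measured 20% is dropped.

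Duplicate counts and viability checks guard against misloading and dead cells, but they do not measure free RNA. Mitochondrial filtering and doublet removal will not reliably remove ambient-only barcodes, and integration may disguise them. Nor does budgeting for 9,000 to 16,000 cells constrain the number called, because version 7 estimates that from the data by default. Your counts do, however, provide an independent check: a call of 25,000 cells from a loading aimed at 10,000 would be suspect whatever SoupX reported.

I would therefore adopt no rule that drops libraries on this estimate alone, as it risks both keeping bad libraries and discarding irreplaceable good ones. Instead, prespecify a review before SoupX, blind to genotype, of each barcode-rank curve and the called count against the loading target, redoing cell calling where they disagree. Then drop a library only if cells still cannot be separated from background, or if markers of mutually exclusive cell types remain spread across its clusters after correction.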